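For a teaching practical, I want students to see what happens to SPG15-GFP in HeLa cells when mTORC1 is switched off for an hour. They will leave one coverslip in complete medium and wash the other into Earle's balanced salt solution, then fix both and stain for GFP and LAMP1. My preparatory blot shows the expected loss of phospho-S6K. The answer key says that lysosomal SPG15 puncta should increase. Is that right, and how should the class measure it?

Your answer key is right. The prediction reverses when mTORC1 is switched off with a drug such as Torin1 or rapamycin, which traps the kinase on lysosomes, where it may exclude SPG15. Your students are withdrawing nutrients with a salt solution. That releases mTORC1, so the concern does not apply and recruitment should rise as usual.

1. Have the students rinse thoroughly to remove residual medium, incubate for the hour and fix both coverslips together.
2. Have them choose fields in the LAMP1 channel and capture GFP with identical settings, keeping the faint fed puncta visible without saturating the starved ones.
3. Ask them to count LAMP1-associated puncta per cell with a shared threshold, including cells that have none.
4. Let each group divide its starved mean by its fed mean, then compare ratios across the class.

Expect ratios above one, and mark the direction of the change without requiring a particular value. Your two conditions are sufficient to show that starvation recruits SPG15 to lysosomes.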